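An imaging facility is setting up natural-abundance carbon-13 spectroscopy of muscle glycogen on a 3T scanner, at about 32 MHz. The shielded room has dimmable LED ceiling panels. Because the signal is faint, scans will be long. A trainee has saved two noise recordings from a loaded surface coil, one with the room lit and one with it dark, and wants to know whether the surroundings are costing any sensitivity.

**Question 1. If the recordings match, is the lighting harmless?**

It may not be. LED drivers can remain energised when the panels are dark, putting the same interference into both recordings. Only a reference with the lighting isolated at its circuit breaker reveals that shared contribution.

**Question 2. How should the trainee measure it?**

She should have facilities identify the breaker, possibly in the technical room, authorise its use and verify that safety systems stay available. With a phantom loaded, the door closed and gain and bandwidth unchanged, she should repeatedly record carbon-13 noise without transmitting in the lit, switched-off and breaker-off states. After inspecting the spectra, she divides each standard deviation by the breaker-off value. This ratio, R, implies R² times the scan time, so a hypothetical 1.3 means about 70% longer.

**Question 3. What should become routine?**

Unless normal switch-off is equally quiet, she should keep the breaker off for calibration and acquisition, warning and monitoring participants and restoring light before they leave. Support comes from just one deuterium installation, so her own measurements should decide, and she should repeat them after lighting changes.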